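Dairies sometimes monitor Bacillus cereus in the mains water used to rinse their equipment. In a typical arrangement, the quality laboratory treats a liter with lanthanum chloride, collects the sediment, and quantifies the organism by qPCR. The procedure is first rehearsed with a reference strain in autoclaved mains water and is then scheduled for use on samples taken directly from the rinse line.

Such a rehearsal can mislead, since lanthanum alone may leave cells entirely unconcentrated in water that has not been autoclaved. The remedy is to dissolve sodium bicarbonate to 20 mM (1.68 g per liter) before adding LaCl₃ to 0.2 mM. Setting the pH between 7 and 9 is no substitute. With bicarbonate, most B. cereus cells can be captured, whereas some species remain largely in suspension. Because experience across supplies is limited, the analyst should spike untreated rinse water and confirm that the settled tenth holds over about 60% of the target in both phases combined.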